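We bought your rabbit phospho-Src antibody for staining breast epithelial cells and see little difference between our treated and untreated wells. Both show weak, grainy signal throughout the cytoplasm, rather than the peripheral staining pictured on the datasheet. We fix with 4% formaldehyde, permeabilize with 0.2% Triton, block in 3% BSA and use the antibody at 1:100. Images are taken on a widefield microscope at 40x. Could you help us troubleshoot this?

Weak, grainy staining in both wells is most likely background, with too little active Src to stand out. To check, compare cells given 100 micromolar fresh pervanadate for 10 minutes, cells given 100 nM dasatinib for an hour and a no-primary well. This assumes your antibody targets activating Tyr419 (Tyr416), rather than inhibitory Tyr530.

If pervanadate works, optimize your treatment. Use subconfluent cells on fibronectin-coated glass, serum-starve overnight and sample at 2, 5, 15 and 30 minutes.

If it doesn't, fix immediately with 1 mM orthovanadate present, reduce Triton to 0.1% for five minutes and incubate overnight at 4°C. Focus at the cell base, ideally with an oil objective, using paxillin to locate adhesions.

Should the control remain blank, please send us the lot number, images and any western results.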